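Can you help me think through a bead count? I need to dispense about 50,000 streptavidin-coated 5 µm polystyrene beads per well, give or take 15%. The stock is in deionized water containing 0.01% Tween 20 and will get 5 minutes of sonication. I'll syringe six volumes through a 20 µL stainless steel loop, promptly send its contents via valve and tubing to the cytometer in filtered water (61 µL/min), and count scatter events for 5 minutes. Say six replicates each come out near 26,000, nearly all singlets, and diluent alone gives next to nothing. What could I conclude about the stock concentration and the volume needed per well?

If my wells ended up with the wrong bead number despite tight replicates and clean blanks, I'd suspect an error that repeats with every injection.

My first thought is beads sticking to the steel or tubing. That would lower the count and make me overdispense, but I'd need to lose about 13%, roughly 4,000 beads every run, to exceed the tolerance. Tween and very low ionic strength discourage adhesion, contact is brief, and the singlets suggest the beads aren't sticky. Such a large, steady loss seems unlikely.

Could beads simply be left behind? They settle at roughly 0.7 µm/s, which matters little with prompt injection and a loop turnover of 20 seconds. Slow flow near the walls makes filling and emptying imperfect, but six volumes in and 305 µL, or fifteen volumes, out should each cost only a few percent.

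The controls also can't reveal a loop that differs from its nominal volume. That error passes directly into the concentration, but ordinary deviations of several percent should fit within the allowance.

I'd conclude that the stock contains about 26,000 beads per 20 µL, which is 1,300 per µL or 1.3 million per mL. I'd dispense about 38.5 µL per well, keeping the stock mixed as I go, and expect to be within 15% of 50,000.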